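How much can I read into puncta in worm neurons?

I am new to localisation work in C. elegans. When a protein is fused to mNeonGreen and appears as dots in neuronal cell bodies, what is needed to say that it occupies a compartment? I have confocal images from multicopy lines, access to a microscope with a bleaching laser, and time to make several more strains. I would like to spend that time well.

Spend it on a tag-only control and a second fluorophore. Although mNeonGreen is monomeric in vitro, it can form largely immobile foci, around 0.8 µm wide, in worm neuronal cell bodies without any partner. They are obvious with multicopy expression and weaker at single copy, so lowering expression or changing termini may simply preserve the artefact.

1. Choose monomeric EYFP for comparison, since it stays diffuse even when overexpressed. Confirm A206K, because ordinary EYFP makes some foci. Avoid mCherry, which also aggregates in vivo.

2. Express each tag alone, matching the fusion's promoter, expression level, neurons and age. Compare the size and frequency of foci in unsaturated images.

3. Rebuild your fusion with mEYFP. Compare the two versions at similar expression, ideally at single copy or the endogenous locus, so that you change only the tag.

4. Bleach foci and diffuse regions in about ten animals per condition. Begin with 200 ms at full power and record for 45 seconds, adjusting until the diffuse control clearly bleaches and recovers. Correct for background and imaging losses, then calculate recovery as (final − postbleach)/(prebleach − postbleach). Expect overexpressed mNeonGreen foci to regain only about a third. Poor recovery suggests solid aggregates, but real stable structures can look the same.

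5. Consider whether the tag is collecting in lysosomes. Acid quenches EYFP, so dots visible with it are unlikely to be lysosomal. A lysosomal marker is the more direct test.

Trust dots that survive the swap at near-native expression, are absent from the matching tag-only control, and agree with a compartment marker or antibody. Meanwhile, call them possible tag aggregates. A diffuse image also does not rule out misfolded, nonfluorescent aggregates.

The evidence is thin, covering unfused tags under one promoter in young adult head neurons. It does not condemn every mNeonGreen punctum or settle how endogenous fusions and other tissues behave, which is why you need your own controls.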